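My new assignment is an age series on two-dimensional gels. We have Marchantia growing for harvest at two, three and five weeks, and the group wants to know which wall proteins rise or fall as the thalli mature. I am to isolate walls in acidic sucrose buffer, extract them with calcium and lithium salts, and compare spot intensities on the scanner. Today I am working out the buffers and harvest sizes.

A spot's intensity reflects how much protein survived isolation, left the wall and migrated to one place. In mature Marchantia, phenolics oxidize during blending and can attach to proteins, so I could mistake preparation damage for development. Using gels does not spare me that chemistry.

Relying on DTT would still leave the old samples dark, and a gel filtration column would not rescue them. Every age therefore gets the same protection before disruption. Into 5 mM acetate with 0.4 M sucrose and 1% polyvinylpolypyrrolidone, I will freshly mix 10 mM TCEP, 20 mM DTT and protease inhibitors. TCEP keeps reducing under acidic conditions, but its hydrochloride swamps this buffer, so I must reset the pH to 4.6.

Older thalli yield roughly a quarter as much protein per gram even when protected. I will budget about 4 g for the youngest and 35–40 g for the oldest.

Better recovery with TCEP has not been quantified, so I will pilot five-week tissue and look for pale brown extracts and repeatable, sharp bands.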